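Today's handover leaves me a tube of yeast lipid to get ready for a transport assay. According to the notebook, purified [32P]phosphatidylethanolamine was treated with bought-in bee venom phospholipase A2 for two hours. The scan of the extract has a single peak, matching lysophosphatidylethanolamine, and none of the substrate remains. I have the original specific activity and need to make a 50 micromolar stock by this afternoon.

Can I trust the single peak? With phosphatidic acid as substrate I would hesitate, because phosphatase in the venom enzyme can strip the resulting lysophosphatidic acid to monoglyceride, invisible on a radioactivity scan. Here ethanolamine caps the phosphate as a diester, leaving no monoester for that activity to attack. The usual interpretation holds, and I have lysophosphatidylethanolamine plus fatty acid. I'll count an aliquot, convert total counts to nanomoles with the decay-corrected specific activity, dry the lipid, and resuspend it in 20 microlitres of assay buffer per nanomole.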